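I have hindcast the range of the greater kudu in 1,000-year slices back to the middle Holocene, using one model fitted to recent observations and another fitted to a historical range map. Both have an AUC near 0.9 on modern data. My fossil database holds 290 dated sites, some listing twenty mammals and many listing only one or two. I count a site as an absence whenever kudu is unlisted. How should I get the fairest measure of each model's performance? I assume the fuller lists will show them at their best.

The fuller lists may well give you worse discrimination. Selecting them changes where you test the models. If rich sites cluster in predicted kudu habitat, even when they lack kudu, you lose easy true negatives as well as missed presences. Sensitivity and precision then tend to climb while specificity and AUC slip. The true skill statistic (TSS) drops whenever the specificity loss exceeds the sensitivity gain. Use richness cutoffs to see whether your model comparison holds.

First, lock each threshold using modern records, and enter each fossil in every slice its age range touches. Make sure the historical map did not draw on those fossils.

Second, split sites into kudu presences and absences, and within each group compare how often poor and rich sites are predicted suitable. An excess at rich absences signals falling specificity, and an excess at rich presences signals rising sensitivity. This check matters because evidence for the pattern is limited. If richness is unrelated to suitability, cleaner absences could still help.

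Third, evaluate all 290 sites, then require two species, three, and so on to roughly five or ten, stopping when either class gets thin. Tabulate counts and prevalence each time, since rising prevalence alone inflates precision, F2 and Sørensen.

Fourth, tally hits (a), false alarms (b), misses (c) and correct absences (d). Compute sensitivity = a/(a+c), specificity = d/(b+d), TSS = sensitivity + specificity − 1, precision = a/(a+b), Sørensen = 2a/(2a+b+c) and F2 = 5a/(5a+b+4c).

Finally, ask whether the same model wins at each cutoff. Lean on sensitivity, F2 and Sørensen, because even long lists can miss kudu. Watch for overprediction through modern fit, fossil TSS and AUC, and a kudu-everywhere baseline. Expect fossil AUC well below your modern value even before filtering. A further decline does not by itself condemn the model or the filter.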